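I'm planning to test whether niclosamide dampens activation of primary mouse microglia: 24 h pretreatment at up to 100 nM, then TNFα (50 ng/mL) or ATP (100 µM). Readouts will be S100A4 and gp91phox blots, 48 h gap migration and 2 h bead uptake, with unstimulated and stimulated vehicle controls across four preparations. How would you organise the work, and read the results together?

I'd split each preparation across all conditions, so that each supplies its own comparisons: unstimulated, TNFα and ATP, each with matched DMSO or niclosamide at, say, 25, 50 and 100 nM. Use sister plates for the three assays, keep the drug present during stimulation, and harvest blots at a fixed time, such as 24 h. First establish which readouts each stimulus moves, since TNFα and ATP needn't act alike, particularly on migration and uptake.

Niclosamide uncouples mitochondria, so dying cells could look less activated. To explain a substantial fall in protein per unit loading or beads per cell, though, it would have to injure much of the culture. Overt toxicity is mainly a concern from several hundred nanomolar into the micromolar range, so I think it unlikely at your doses. Nuclear counts and a dead-cell stain at the longest exposure, 72 h including pretreatment, would document that cheaply.

A 48 h gap can also fill by division, which the drug might slow. Primary microglia divide little without added growth factors, so movement should dominate, and similar cell densities away from the gap would confirm it.

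I would go ahead as planned. Normalise the blots to total protein, count cells entering the gap, and score internalised beads per cell, comparing drug with stimulated vehicle within each of the four preparations. If S100A4 and gp91phox induction falls with dose and the stimulus-driven functional changes move back towards baseline, read that as dampened activation. Drug-only wells will show how much is a shift in basal activity. If only some readouts change, report a selective effect: lower markers and migration with preserved uptake would be quite coherent. Parallel changes won't by themselves show that S100A4 causes the others.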